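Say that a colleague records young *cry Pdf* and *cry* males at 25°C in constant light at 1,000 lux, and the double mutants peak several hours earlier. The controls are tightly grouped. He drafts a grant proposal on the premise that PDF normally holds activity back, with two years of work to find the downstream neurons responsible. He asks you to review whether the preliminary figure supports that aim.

The figure supports only the statement that activity peaked earlier at 1,000 lux. In dim constant light, *cry Pdf* flies peak roughly six hours after controls, so the same experiment could have suggested the opposite aim. Their peak moves about half a day between 30 and 1,000 lux. Single *cry* mutants move less than an hour, so his tidy controls offer no reassurance.

The essential addition is a side-by-side comparison of background-matched genotypes at 30 and 1,000 lux, with lux and irradiance measured at the tubes. He should entrain about 30 males per group for five days in 12:12 light-dark, then take each fly's fitted cosine peak on day two of constant light, before rhythms fade. Where peaks cluster, he should subtract circular means, mutant minus control, and wrap as ((difference + 12) mod 24) − 12.

If the advance holds, he can state it for that range. If the difference changes, he should add intermediate intensities and rewrite the aim around how PDF keeps activity timing steady across light levels.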